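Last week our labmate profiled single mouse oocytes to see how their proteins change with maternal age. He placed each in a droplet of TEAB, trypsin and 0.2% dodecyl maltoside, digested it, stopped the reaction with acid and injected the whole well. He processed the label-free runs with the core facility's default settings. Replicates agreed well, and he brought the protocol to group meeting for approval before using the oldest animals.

Good agreement cannot reveal peptides that every replicate lacks. This preparation leaves cysteines unreduced, and the default search probably assumes they were alkylated. Both need correcting together, since either fault can hide cysteine peptides.

He should supplement the droplet with fresh dithiothreitol (DTT), initially at 1 mM, and delete fixed carbamidomethylation from the settings. No alkylation step is needed. DTT protects the thiols while the enzymes work, and acid takes over afterward.

For the remaining conditions, he can start from 1 µL of 100 mM TEAB at pH 8.5, with 1.5 ng/µL Lys-C alongside 3 ng/µL trypsin to lower missed cleavages. Cutting detergent toward 0.01% would spare the LC system. Two hours at 50 °C under a tight seal should be followed directly by 3 µL of 0.5% TFA, giving roughly pH 2. He should keep the digests cold and run them soon, as long-term stability is unknown.

The improvement is not universal across labs. Approval should wait until he has compared cysteine and total identifications in spare young oocytes with and without DTT, injected randomly and searched separately.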